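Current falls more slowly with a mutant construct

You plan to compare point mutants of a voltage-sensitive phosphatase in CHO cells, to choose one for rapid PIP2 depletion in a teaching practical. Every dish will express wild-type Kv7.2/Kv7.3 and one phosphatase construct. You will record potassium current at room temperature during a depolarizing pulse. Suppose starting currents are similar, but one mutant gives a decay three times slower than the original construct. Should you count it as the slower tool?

Yes. In this design, the ordinary interpretation applies.

Slow decay needs extra care when the mutation is in the channel and the rate is being used to judge PIP2 binding. For example, channels containing Kv7.2 A337T or A337G lose current slowly in CHO cells while needing more PIP2 than wild type. Comparisons of that kind need absolute current measurements with and without the lipid kinase PIP5K.

Here, every dish contains the same wild-type channel. Its lipid requirement and response kinetics are common to all the groups, so a consistent difference in decay reflects how quickly the phosphatase constructs remove PIP2. A PIP5K series is unnecessary.

Proceed with the standard comparison.

1. Use the same DNA amounts, time after transfection, solutions and temperature for all constructs, and alternate among them on each recording day.
2. Wait for a stable baseline. Compensate series resistance, because large potassium currents can cause voltage errors that reduce phosphatase activation.
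3. Step to +100 mV for 10 seconds. With the original phosphatase, current should drop within seconds. Run the same pulse in a few cells without phosphatase to see how much decline the voltage step itself causes.
4. Return to −20 mV for 30 seconds and look for an S-shaped recovery. Let the current regain its baseline before repeating the pulse, and exclude cells with failing seals or persistent rundown.
5. Subtract leak and normalize each trace to its early peak. Measure the half-time of the decline and the fraction of current lost, then compare these across cells from several transfections.

The result describes each construct's performance as expressed under your conditions, which is what matters for the practical. If the threefold difference holds across transfections, count that mutant as the slower tool, and choose the construct that gives the fastest deep, reversible suppression.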